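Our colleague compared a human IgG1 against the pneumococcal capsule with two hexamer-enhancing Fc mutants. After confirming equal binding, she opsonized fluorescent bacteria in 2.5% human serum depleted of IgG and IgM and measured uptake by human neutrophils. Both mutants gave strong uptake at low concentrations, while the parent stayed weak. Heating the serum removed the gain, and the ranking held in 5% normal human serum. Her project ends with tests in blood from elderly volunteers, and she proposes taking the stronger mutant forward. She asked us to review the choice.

Her choice is sound. A human serum screen can mislead when it is used to plan a mouse study, because a wild-type IgG1 that looks nearly inactive there may drive uptake with mouse complement and protect the animals. That situation calls for adding 2.5% serum from the recipient strain, with its own heat-inactivated control. Her antibodies, however, are going into human blood, so she has already tested the complement they will meet. Mouse serum would add nothing to this decision. She should take the stronger mutant into the volunteer samples as proposed.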